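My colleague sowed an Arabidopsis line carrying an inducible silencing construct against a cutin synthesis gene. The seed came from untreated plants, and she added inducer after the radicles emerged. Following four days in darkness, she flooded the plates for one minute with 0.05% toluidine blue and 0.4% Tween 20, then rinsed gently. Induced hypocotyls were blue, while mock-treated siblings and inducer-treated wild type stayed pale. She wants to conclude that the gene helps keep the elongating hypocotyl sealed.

Review: The assay suits the claim. Staining dark-grown seedlings becomes misleading when it is used to judge the cuticle made inside the seed. A barrier that worked in the embryo may give way later, perhaps under the strain of rapid growth. Claims about seed development therefore call for staining isolated embryos once they have expanded fully and before they dry.

Here, silencing was induced after the radicles emerged. Induced and mock-treated seedlings had the same history as embryos, and the conclusion concerns the growing hypocotyl. No later defect is being assigned to embryogenesis, so dissecting seeds would add nothing to this question.

She should carry on with seedlings. The mock treatment shows that the construct alone does not make them leaky, and the treated wild type shows that the inducer alone does not either. She can photograph the groups under identical lighting, record the proportion stained and how far the colour extends, and confirm knockdown as usual. The result should be described as increased hypocotyl permeability to toluidine blue following silencing after germination.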